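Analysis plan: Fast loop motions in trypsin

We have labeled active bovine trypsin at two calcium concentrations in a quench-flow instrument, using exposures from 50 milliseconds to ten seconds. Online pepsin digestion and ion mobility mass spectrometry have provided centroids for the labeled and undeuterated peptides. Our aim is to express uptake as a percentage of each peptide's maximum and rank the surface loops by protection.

Normalization samples. Labeling takes seconds, but full deuteration takes hours, during which trypsin might digest itself despite the denaturant. A single conventional control could therefore lack peptides containing lysine or arginine.

We will split the folded stock, treat half with the covalent inhibitor AEBSF until an assay confirms inhibition, and give half vehicle. Both will then spend three hours at 25 °C in 6 M deuterated guanidine with reductant, at the instrument's labeling deuterium fraction. Quenching and analysis will match the timed samples.

Calculation. Percent uptake will be 100 × (m − m0)/(mFD − m0), using the labeled (m), undeuterated (m0) and fully deuterated (mFD) centroids. The AEBSF half will supply mFD for cleavage-prone peptides. The vehicle half will supply it for the catalytic serine peptide, if intact, because the adduct shifts that peptide's mass. Peptides with neither value will be compared between calcium conditions uncorrected.

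Verification. Support for this precaution is qualitative and comes from one other enzyme. We will infer self-cleavage only where AEBSF rescues lost peptides bearing target residues. Shared peptides should agree in centroid.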